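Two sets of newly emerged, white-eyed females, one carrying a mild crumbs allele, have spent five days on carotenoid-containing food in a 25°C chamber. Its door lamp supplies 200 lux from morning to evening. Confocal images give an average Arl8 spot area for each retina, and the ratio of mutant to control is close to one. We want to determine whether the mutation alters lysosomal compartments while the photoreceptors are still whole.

Repeat with 12 hours daily at 2,100–2,500 lux, keeping nights dark. The reasoning starts from a probable, unproven mechanism: light turns over rhodopsin, which loads lysosomes. With little load, both genotypes cope, so the ratio approaches one. With unrelenting load, controls also form clusters, so it approaches one again. Separation therefore requires an intermediate load, which bright days provide while leaving this mutant intact for ten days. The brightness itself is empirical and specific to this allele, so verify aligned Arl8 rows in controls and undamaged mutant rhabdomeres before trusting the ratio.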